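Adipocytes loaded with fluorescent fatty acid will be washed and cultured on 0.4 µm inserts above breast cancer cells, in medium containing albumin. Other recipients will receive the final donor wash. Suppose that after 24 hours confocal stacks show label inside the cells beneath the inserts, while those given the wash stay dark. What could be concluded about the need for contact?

Model answer. Leftover free dye is the obvious objection, but the final wash would have labelled its recipients too.

The design puts a selective barrier between source and detector, and such barriers make things seem absent by stopping them in transit. With neutrophil donors, a 0.4 µm insert can hide transfer that unfiltered conditioned medium reveals, possibly by retaining large vesicles or droplets. To mislead us about contact, however, it must leave the recipients unlabelled.

Here they are labelled. Adipocytes release abundant fatty acids, which travel on albumin and fit easily through these pores. Holding back other material could weaken the signal but could not create it. The usual reading therefore stands: contact is unnecessary, and at least some lipid travels in a small form. Report the insert result with its wash control and confocal images. No additional route of delivery is needed for this claim.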